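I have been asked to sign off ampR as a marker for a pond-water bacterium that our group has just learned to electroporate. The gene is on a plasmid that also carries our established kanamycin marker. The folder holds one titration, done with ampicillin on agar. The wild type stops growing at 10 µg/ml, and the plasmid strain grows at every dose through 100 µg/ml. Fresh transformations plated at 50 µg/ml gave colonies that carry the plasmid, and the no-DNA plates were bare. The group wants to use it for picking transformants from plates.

I will approve ampR for plate selection with ampicillin at 50 µg/ml, and I need no further screening to do so.

A titration with a single drug on a single medium would worry me if it were being used to reject the gene. A β-lactamase can give no advantage on ampicillin agar and still protect cells in broth or on carbenicillin, as ampR does in *Eubacterium limosum*. Had our two strains stopped at the same dose, I would have tried both of those conditions, with closely spaced concentrations, before giving a verdict.

Here the first drug already separates the strains across at least a tenfold range, so there is no failure to explain. The working dose is five times what stops the wild type and comfortably within what the marked strain tolerates. It also recovers real transformants without background, which is the job the group has in mind. Pouring carbenicillin plates would not change my decision.

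My entry in the strain record will read, "ampR is usable with ampicillin on agar; select at 50 µg/ml."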